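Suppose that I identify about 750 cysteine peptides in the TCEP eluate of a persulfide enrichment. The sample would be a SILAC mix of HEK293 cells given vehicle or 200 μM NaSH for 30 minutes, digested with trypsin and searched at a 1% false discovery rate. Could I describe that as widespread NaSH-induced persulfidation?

Best answer: You would be crediting a brief, indirect treatment with something that already exists without it. In such cases the background fills the list whether or not the treatment had time to act.

Untreated cells yield many enriched peptides, and sulfide cannot modify reduced thiols directly, which probably restricts its effect. All 750 could be basal, so the count can't support your claim.

Your pulse can leave virtually no HEK293 sites measurably increased. Other labs find higher total persulfidation in other cells after 1 to 24 hours, and why they differ is untested, so check your own system. Pilot NaSH against vehicle beside 200 μM Na₂S₄ for 30 minutes, which should raise most sites. Normalize to non-cysteine input peptides and inspect the ratios. If only the polysulfide distribution moves, report no detectable induction by this NaSH pulse.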